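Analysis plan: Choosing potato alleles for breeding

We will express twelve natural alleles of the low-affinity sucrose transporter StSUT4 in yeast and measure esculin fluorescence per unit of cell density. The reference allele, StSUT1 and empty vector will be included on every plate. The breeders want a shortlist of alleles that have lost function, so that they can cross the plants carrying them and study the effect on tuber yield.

The shortlist depends on being able to detect a functional allele. At the conventional 1 mM esculin, even working StSUT4 can match empty vector, which could send healthy alleles into the crosses as nulls. A strong StSUT1 signal would not expose that mistake.

Our default will therefore be 8 mM esculin at pH 5. As findings are mixed across laboratories, we will first run the reference allele, StSUT1 and empty vector on one plate at 1 and 8 mM, alone and with 20 mM sucrose or sorbitol. The panel will use the lowest concentration at which the reference shows sucrose-sensitive uptake above background.

For each allele, we will divide fluorescence by OD600 and subtract the corresponding empty-vector value at the same concentration. Alleles with a clear excess that sucrose reduces more than sorbitol will count as functional. A plate will be interpreted only if the reference allele passes.

Alleles remaining at background will be examined for plasma membrane localization and tested with radiolabelled sucrose. We will shortlist only those that reach the membrane and still fail to transport.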